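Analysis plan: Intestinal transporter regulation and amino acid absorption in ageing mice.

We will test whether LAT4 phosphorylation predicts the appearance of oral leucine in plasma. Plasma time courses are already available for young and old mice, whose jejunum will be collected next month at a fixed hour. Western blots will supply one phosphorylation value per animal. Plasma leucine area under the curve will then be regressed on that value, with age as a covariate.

The predictor will be measured in isolated villi. Scraping the mucosa saves time but can degrade LAT4 beyond use, probably because damaged cells meet digestive enzymes. No statistical adjustment can recover a missing band.

Tissue will be handled at 0–4°C in calcium- and magnesium-free PBS, with protease and phosphatase inhibitors from collection through lysis. Segments will be opened, wiped gently, cut into 1–2 cm pieces and shaken through three washes. After 30 minutes of slow rotation in 2 mM EDTA, villi will be released by inversion in fresh PBS, pelleted at about 400 × g and rinsed. Only then will they be sonicated for membrane preparation.

Cohort collection will begin once spare tissue yields full-length LAT4 without prominent smaller fragments, ideally with a knockout control confirming band identity. The value entered in the regression will be (phospho-LAT4/actin)/(total LAT4/actin).

Phosphorylation differences remain measurable after this procedure, although drift during isolation has not been quantified. Processing time will therefore be held constant and recorded, with young and old animals handled alternately.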